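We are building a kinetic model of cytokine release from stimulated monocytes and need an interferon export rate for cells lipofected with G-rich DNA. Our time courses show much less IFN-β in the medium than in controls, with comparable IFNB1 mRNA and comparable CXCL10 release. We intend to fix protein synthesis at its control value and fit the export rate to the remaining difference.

Output is roughly live cells × mRNA per cell × translation rate × fraction exported intact. Fixing translation and survival forces their losses into export. CXCL10 cannot justify that assumption, because translation rates differ between transcripts and CXCL10 can escape a global shutdown that silences interferon.

Therefore, measure viability and profile polysomes at eight hours. Polysome loss reveals global shutdown. Add equal foreign RNA to each fraction before extraction and RT-qPCR, then divide each transcript's 2^(Ct_spike − Ct_target) by its sum across fractions. If IFNB1 shifts lighter, let its synthesis term fall before fitting export.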